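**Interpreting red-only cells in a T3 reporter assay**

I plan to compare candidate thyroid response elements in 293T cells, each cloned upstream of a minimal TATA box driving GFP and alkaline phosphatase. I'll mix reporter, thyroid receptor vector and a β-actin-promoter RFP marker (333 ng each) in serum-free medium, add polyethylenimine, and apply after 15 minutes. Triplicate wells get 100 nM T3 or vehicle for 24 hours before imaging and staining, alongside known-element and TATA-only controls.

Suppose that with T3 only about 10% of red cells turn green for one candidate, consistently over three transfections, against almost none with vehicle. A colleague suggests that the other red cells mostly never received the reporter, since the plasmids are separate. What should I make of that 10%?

The colleague's explanation requires the plasmids to enter cells largely independently. Here they are mixed before polyethylenimine is added, so they condense together into particles carrying multiple plasmids, and a transfected cell typically takes up many particles. With equal masses, most clearly red cells should contain both reporter and receptor. Few copies may reach the nucleus in the dimmest cells, causing some mismatch, but explaining this result would require roughly nine in ten red cells to lack reporter. That is implausible.

Detection threshold matters more. RFP has a strong constitutive promoter, whereas GFP depends on a minimal promoter and has only 24 hours to accumulate and mature. A weak element could therefore give visible GFP only in cells with the most plasmid, leaving others induced but below detection. If so, green cells should be concentrated among the brightest red ones, and alkaline phosphatase staining may reveal additional responders.

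The 10% is best read as a real, reproducible T3 response, probably from a weak element, provided the TATA-only control stays essentially negative with T3. It is a fraction exceeding a detection threshold, so it should be judged against the known element at identical imaging settings and similar RFP brightness. A much higher fraction with that control would confirm both efficient co-delivery and a weaker candidate, while a similarly low fraction would point to limited assay sensitivity or receptor activity. The transfection design can stay as it is.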